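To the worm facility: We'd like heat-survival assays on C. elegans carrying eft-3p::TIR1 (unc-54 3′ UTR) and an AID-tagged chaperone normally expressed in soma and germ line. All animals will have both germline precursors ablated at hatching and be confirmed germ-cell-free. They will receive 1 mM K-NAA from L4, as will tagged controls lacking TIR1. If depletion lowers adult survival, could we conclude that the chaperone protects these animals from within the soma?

Your inference uses a driver's name to locate an effect, which is risky whenever a tool also works in unsurveyed cells. Their contribution gets booked to the intended tissue. In intact worms, eft-3p::TIR1 can deplete germline protein, probably through low TIR1 expression there. Experience is mixed across labs, so users with intact animals should measure germ-cell protein and compare germline-only with single-tissue drivers.

For that confusion to arise, there must be germ cells to deplete. Yours will have none by the time auxin is added, so any loss is necessarily somatic.

We'll therefore run the standard assay, with both strains heated together and scored blind. If survival falls reproducibly, you can conclude that somatic chaperone protects these germline-free animals against heat.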